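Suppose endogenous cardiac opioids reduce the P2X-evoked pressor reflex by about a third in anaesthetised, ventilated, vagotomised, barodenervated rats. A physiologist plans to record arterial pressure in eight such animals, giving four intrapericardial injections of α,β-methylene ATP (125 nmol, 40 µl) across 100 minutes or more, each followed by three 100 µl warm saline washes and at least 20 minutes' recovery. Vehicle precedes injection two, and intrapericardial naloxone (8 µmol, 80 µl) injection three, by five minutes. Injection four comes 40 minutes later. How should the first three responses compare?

My first concern is desensitisation, because α,β-methylene ATP rapidly desensitises P2X1 and P2X3 receptors. To hide the naloxone effect completely, it would have to remove a third of the response by injection three, alone or together with drift in the preparation. However, exposure is brief, three washes remove most of the agonist, and at least 20 minutes allows substantial recovery. Sensory afferents also carry P2X2/3 receptors, which desensitise slowly. I think a loss that large is unlikely, and it should already show in the second response.

I also notice that the naloxone dose is generous, at roughly 3 mg. Absorbed drug could block opioid receptors outside the heart, which would complicate locating its action, but that would be unlikely to reverse the expected enhancement.

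That leaves the arithmetic. If opioids reduce the reflex by a third, the control response is two thirds of the uninhibited one. Full blockade therefore multiplies it by 1.5.

I expect the first and second responses to be about equal, and the third to be roughly 50% larger, measuring each from its own pre-injection baseline. For illustration, rises of 20 mmHg initially and 20 mmHg after vehicle would be followed by about 30 mmHg after naloxone.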